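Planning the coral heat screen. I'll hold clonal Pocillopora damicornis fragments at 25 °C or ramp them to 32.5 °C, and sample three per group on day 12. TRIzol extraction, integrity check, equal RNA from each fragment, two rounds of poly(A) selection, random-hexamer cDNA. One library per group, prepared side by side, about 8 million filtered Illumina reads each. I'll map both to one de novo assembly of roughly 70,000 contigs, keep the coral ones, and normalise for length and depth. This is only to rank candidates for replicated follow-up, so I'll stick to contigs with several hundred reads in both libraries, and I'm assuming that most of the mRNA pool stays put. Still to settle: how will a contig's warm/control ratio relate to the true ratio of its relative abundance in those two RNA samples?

Let's follow one coral transcript from the tube to its count. TRIzol gives us host and symbiont RNA together, and we check integrity before pooling. Two rounds of poly(A) selection then discard most ribosomal RNA, along with some broken or short-tailed messages. Could that loss differ between groups? It could if the warm RNA were degraded or heat substantially shortened a particular transcript's tail. Our integrity check addresses the first, and the second would have to push much of that transcript below the length needed for capture. That may affect an occasional candidate, but it is unlikely to reorder the list.

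Next come hexamer priming, amplification and mapping. Each favours some sequences, but we are comparing the same contig, from the same clone, prepared side by side and mapped to one assembly. Those efficiencies largely cancel in the ratio, as does length.

Symbiont messages are polyadenylated too, so they travel with ours and take up reads. If the warm fragments bleach, the coral share rises. A change from 70% to 90%, for example, would inflate every coral ratio about 1.3-fold if we divided by all reads. But we keep the coral contigs before normalising, so using coral-mapped reads as the depth removes this. With most of the pool stable, any remaining composition shift should be small, and a common factor cannot change the ranking.

Finally, we count. With 300 reads in each library, sampling error on the ratio is roughly the square root of 2/300, or 8%. Library preparation adds some scatter, but twofold changes should stand well clear.

So we expect each well-covered contig's warm/control ratio to track the true ratio of its relative abundance in those two RNA samples, with modest scatter and no general compression or inflation. Near ties may swap places, but the ratios are suitable for choosing candidates for replicated follow-up.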